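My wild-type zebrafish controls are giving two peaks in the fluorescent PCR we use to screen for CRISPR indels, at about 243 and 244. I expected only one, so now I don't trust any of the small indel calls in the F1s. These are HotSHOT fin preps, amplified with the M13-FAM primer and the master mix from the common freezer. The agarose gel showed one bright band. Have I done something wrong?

Probably not. Two peaks one base apart in a wild type usually mean incomplete A addition. Taq adds an extra A to only some of the molecules, giving you 243 without it and 244 with it, which agarose can't resolve. You're right to hold the 1 and 2 bp calls, but larger shifts should still identify carriers.

First check which enzyme is in the freezer mix. Proofreading enzymes leave blunt ends and blends can give a mixture, so use a fresh aliquot of plain Taq mix. Then run four wild types with your current programme and with a final extension of 45 minutes at 60 °C. Try 1 µL of both neat and 1:5 diluted prep, since crude lysate can inhibit the reaction. If the signal moves from a split peak into 244, you very likely have your answer.

Run or freeze the products straight after cycling. With some primers and mixes, Taq adds a second base during a day on the bench or several in the fridge. Suspect this if your original plate waited and fresh products from the same mix and programme give only 243.

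If the split persists, reorder the reverse primer with a 5′ PIG-tail, a short extension that promotes A addition on the labelled strand. It's cheap enough to order now, and will make your products about seven bases longer. Also check the raw traces, and dilute any off-scale products, because overloaded peaks can look split.

The next possibility is a natural 1 bp polymorphism, which is common in zebrafish. That gives roughly equal peaks in some fish and single peaks in others, whatever the extension time. Slippage in a run of eight or more identical bases also survives these fixes, but gives a smaller, shorter peak in every fish. Sanger sequencing a couple of controls will reveal either, and you can then move the primers to exclude the site.

Once the controls give one peak, repeat the doubtful F1s from your existing preps, with a wild type on every plate. Outcrossed carriers should show the wild-type peak and a second of similar height. Sequence the fish you plan to keep, and where you have a choice, pick frameshifts of 4 bp or more, which will be much easier to genotype.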